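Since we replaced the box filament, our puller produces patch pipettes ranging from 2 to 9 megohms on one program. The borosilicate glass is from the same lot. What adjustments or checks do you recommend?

Most likely the new filament is misaligned, or the old heat setting no longer suits it. With the puller off and cool, check that the box is square, its screws are snug, and it sits over the air jet with the glass centered inside. Confirm that it matches the old filament's size.

Then run a ramp test and reset the heat to about that value. Watch the loop count over ten pulls, since flipping between, say, four and five loops produces this kind of scatter. Find the velocity range that gives a constant count and use its midpoint.

If the two halves of a pull have unequal tapers, recheck the filament's position over the jet. If resistance drifts across successive pulls, let the jaws cool between them and replace the desiccant.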